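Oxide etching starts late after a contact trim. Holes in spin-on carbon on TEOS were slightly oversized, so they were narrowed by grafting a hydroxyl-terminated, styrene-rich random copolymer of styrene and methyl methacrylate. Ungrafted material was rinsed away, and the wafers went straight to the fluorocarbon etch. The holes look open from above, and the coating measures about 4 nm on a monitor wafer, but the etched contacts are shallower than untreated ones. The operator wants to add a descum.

A short descum sized for the brush is the appropriate fix. The brush grafts to the floor as well as the walls, and that thin organic film can delay the oxide etch.

Much thicker residue is a concern when cylinder-forming PS-b-PMMA is assembled between PS-wetting walls over a PMMA-wetting floor. There, PMMA blocks cover the oxide and their attached PS blocks build a plug tens of nanometers deep. These wafers, however, went directly from the brush rinse to etching, without any block copolymer. A random copolymer has no long blocks to separate into such layers, whichever component the floor prefers. Wetting coupons and an extended breakthrough are therefore unnecessary.

Divide the 4 nm thickness by the in-hole rate of your directional oxygen plasma and add the normal overetch. Keep the exposure brief, because extra plasma can erode the sidewall coating that provides the trim. Then run the standard fluorocarbon recipe, strip the mask, and check contact depth and diameter as usual.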